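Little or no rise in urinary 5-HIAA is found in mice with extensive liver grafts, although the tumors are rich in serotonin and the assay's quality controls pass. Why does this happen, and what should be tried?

The likeliest explanation is that urinary 5-HIAA can be an insensitive measure of tumor serotonin in mice, so try measuring urinary serotonin itself. Humans convert most serotonin to 5-HIAA, whereas mice may send much of the excess into serotonin glucuronide, which the assay doesn't see. What the graft does add sits on a high background from the animal's own gut. Quality controls would pass either way.

Three other causes are worth considering:

- The tumor may store serotonin but release little, since content doesn't measure secretion. Check release into medium from fresh tumor pieces, and return to an early passage or a better-secreting line if it is low.
- 5-HIAA may be oxidizing during collection, a step that assay controls skip. Pass spiked urine through the metabolic cage and leave it for the usual period. If recovery is poor, collect chilled and dark, with acetic acid to pH 3 to 4.
- Incomplete collections or diet may be blurring the difference. Keep all mice on the same purified diet for several days, and report both daily output and the creatinine ratio, because wasting lowers creatinine.

I would start with 24-hour urine from about seven grafted mice and seven shams. Measure free serotonin by electrochemical HPLC or LC-MS/MS sensitive enough for trace levels, and compare log(serotonin/creatinine). The better marker varies between models, so run 5-HIAA alongside to check yours.

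Blood is the next option, though peripheral levels can stay flat because the lungs clear serotonin. Measure serotonin in EDTA whole blood with ascorbate added, and 5-HIAA in plasma. Get a platelet count too, since platelets carry nearly all blood serotonin and can saturate. Platelet-poor plasma serotonin is useful only with a clean draw, as slight platelet activation swamps it.

Alongside that, incubate stored urine with and without beta-glucuronidase, then measure serotonin itself as well as 5-HIAA. Buffer acidified samples to the enzyme's working pH first, and include a hydrolysis control.

A tumor-specific rise after hydrolysis supports conjugation. Raised plasma 5-HIAA with flat urine points to collection or renal clearance, while no rise anywhere suggests weak secretion. If urine remains uninformative, use whichever blood marker separates the groups, and follow burden by imaging or, for human grafts, human-specific chromogranin A.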